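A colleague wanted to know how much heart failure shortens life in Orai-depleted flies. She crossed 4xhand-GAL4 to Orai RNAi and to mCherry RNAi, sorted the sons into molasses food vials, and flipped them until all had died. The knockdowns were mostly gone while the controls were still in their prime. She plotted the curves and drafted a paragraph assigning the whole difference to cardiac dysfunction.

That paragraph probably overstates the heart's share by a factor of two to three. This cross also ruins wings, most likely because hand is active in the wing hearts, and ragged wings may pin flies to food or vial walls. The mCherry controls never face that risk.

She should repeat the experiment, cutting both wings near the hinge on the day of eclosion in knockdowns and controls, however healthy the wings look. Both genotypes need the same brief CO₂ exposure. Picking out normal-winged knockdowns instead could favor weak silencing.

She needs at least three independent cohorts of about 30 males per genotype, kept up to ten per vial at 25 °C and scored at flips every three days. The number to report is the clipped control median minus the clipped knockdown median, read from Kaplan–Meier curves.

Trapping has not been shown directly, so she should note stuck flies and keep unclipped groups to measure what wings add. Before calling the remainder cardiac, she should see whether wing-sparing tinC-GAL4 gives a similar gap.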